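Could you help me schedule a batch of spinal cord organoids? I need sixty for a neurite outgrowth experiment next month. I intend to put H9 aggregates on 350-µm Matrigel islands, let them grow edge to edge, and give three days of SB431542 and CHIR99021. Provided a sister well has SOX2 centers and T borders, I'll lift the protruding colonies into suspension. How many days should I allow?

Growing them edge to edge would leave you few protrusions to lift. Full islands mostly make domes, which would usually pass your staining check anyway. Seed about 250,000 cells per well of a 12-well plate, feed with mTeSR1 next morning, and induce that afternoon, with islands at least half covered but still showing bare matrix. Three days later, use confocal side views to find local rises above flat bases. Detach those colonies gently without enzymes and culture them singly in low-attachment wells for six days, in neural induction medium with 20 ng/mL bFGF. Allow ten days from seeding.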